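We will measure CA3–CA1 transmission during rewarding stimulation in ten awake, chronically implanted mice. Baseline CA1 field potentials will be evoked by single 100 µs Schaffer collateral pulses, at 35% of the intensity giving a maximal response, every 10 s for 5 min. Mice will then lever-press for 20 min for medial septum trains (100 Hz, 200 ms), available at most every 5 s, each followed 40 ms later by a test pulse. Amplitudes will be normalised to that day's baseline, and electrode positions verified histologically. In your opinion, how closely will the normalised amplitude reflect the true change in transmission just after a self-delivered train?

The normalised amplitude should reflect the change in CA3–CA1 transmission 40 ms after a rewarding train. Each mouse supplies its own baseline that day, and a stimulus at 35% of the intensity giving a maximal response leaves room to detect either an increase or a decrease.

The comparison could be undone if the test pulses facilitated one another, since they may arrive every 5 s during lever pressing but only every 10 s at baseline. That would require an appreciable effect of one pulse to survive until the next. At Schaffer collateral synapses, facilitation peaks within tens of milliseconds and is essentially gone within about a second. Longer-lasting augmentation and potentiation require bursts or trains in that pathway, whereas it receives only single, submaximal pulses here, at 0.2 Hz or less. Any effect of the shorter interval should be negligible.

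The straightforward reading holds. A response at 70% of baseline, for example, would indicate a real reduction of about 30% in the evoked synaptic response just after the self-delivered train.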